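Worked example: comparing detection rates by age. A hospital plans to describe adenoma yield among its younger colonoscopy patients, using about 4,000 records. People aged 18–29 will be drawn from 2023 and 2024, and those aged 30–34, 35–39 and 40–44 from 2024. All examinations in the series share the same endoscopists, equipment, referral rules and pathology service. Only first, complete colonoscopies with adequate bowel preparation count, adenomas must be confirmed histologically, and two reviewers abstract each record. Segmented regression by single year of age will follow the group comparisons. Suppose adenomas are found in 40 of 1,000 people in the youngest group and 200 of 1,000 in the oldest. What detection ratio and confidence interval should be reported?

The detection rates are 20% and 4%, giving a ratio of 5.0. Besides age, the groups differ in calendar period, since only the youngest includes 2023. Any improvement in detection between years would therefore fail to cancel and would inflate the ratio.

However, the years are adjacent, and the endoscopists, equipment, referral rules and pathology are shared. If half the youngest group came from 2023 and detection was 10% lower then, the corrected ratio would be about 4.75, a small shift beside the sampling uncertainty. Even reducing it to 3.6 would require 2023 detection to be less than half that of 2024, which is implausible here. Indications may also vary with age, but that is part of the clinical yield being described.

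The standard error of the log ratio is the square root of (1/200 − 1/1,000 + 1/40 − 1/1,000), or 0.167. The 95% limits are therefore 5.0 divided and multiplied by exp(1.96 × 0.167), or 1.39.

The report should give a detection ratio of 5.0 (95% confidence interval 3.6 to 6.9) for ages 40–44 versus 18–29 among this hospital's colonoscopy patients, with the sampling years stated.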